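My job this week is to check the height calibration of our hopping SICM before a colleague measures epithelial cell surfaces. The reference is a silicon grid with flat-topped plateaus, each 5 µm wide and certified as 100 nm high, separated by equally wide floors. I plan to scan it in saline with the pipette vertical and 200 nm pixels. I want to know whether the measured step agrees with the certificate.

Is there any reason to alter the usual geometry? The case I know of involves bare porous silicon needles, several micrometres high with tips around 50 nm, which can go missing from vertical hopping scans at this same pixel size. For those I would tilt the pipette and hopping axis to about 33° above the substrate, and I wouldn't believe a flat vertical image.

These plateaus are 5 µm across, however, and only 100 nm high. Each spans 25 pixels, so the pipette will approach a broad horizontal surface many times on both the upper and lower levels. The steps will register. Their edges may look rounded, but my measurement doesn't use the edges.

Tilting would only cost me precision. At 45°, the noise is two to three times the vertical level, and I would also be adding a geometric correction to the very height I am trying to verify.

So the procedure is the ordinary one.

1. I'll fix the clean grid firmly in the dish, cover it with filtered saline and wait for the current and drift to settle.
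2. I'll use our normal stable setpoint, with hops that comfortably clear the steps and any overall sample slope.
3. I'll scan a 30 µm square at 200 nm per pixel to include several plateaus.
4. I'll fit a plane to the floor pixels alone and subtract it from the whole image, so that levelling doesn't distort the step.
5. I'll discard a few pixels on either side of each edge and subtract the mean adjacent floor height from each plateau's mean.
6. I'll repeat this in other fields and compare the average with 100 nm, allowing for my scatter and the certificate's uncertainty.

If there is a consistent discrepancy, I'll multiply the height scale by the certified value over the measured value and rescan. I'm going ahead with the pipette vertical.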